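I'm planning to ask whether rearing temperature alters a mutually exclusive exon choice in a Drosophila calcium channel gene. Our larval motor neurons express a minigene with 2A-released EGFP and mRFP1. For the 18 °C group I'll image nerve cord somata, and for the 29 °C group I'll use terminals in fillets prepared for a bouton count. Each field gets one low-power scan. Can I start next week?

Bleaching would be most people's first worry, but a single gentle scan should cause little.

What concerns me is that treatment and measuring location change together. Whenever that happens, any dependence of the signal on location is credited to the treatment, and a signal that can spread isn't necessarily one that evens out.

In your design, warm means terminals and cool means somata. Terminals of these neurons report a stronger preference for the dominant exon, an unexplained effect so far documented for one gene. You could conclude that warmth sharpens exon choice when it does nothing, or miss a real weakening.

Please revise before starting, because one neuron can give different reporter ratios at its two ends. Image both compartments at both temperatures, and compare soma with soma and terminal with terminal. Include larvae carrying the opposite color assignment, under identical settings. For each temperature and compartment, express both constructs' signals as minor exon over dominant exon, and take their geometric mean to cancel unequal detection of red and green. Then check that any soma-to-terminal shift favors the same exon in both constructs before attributing it to the exon.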